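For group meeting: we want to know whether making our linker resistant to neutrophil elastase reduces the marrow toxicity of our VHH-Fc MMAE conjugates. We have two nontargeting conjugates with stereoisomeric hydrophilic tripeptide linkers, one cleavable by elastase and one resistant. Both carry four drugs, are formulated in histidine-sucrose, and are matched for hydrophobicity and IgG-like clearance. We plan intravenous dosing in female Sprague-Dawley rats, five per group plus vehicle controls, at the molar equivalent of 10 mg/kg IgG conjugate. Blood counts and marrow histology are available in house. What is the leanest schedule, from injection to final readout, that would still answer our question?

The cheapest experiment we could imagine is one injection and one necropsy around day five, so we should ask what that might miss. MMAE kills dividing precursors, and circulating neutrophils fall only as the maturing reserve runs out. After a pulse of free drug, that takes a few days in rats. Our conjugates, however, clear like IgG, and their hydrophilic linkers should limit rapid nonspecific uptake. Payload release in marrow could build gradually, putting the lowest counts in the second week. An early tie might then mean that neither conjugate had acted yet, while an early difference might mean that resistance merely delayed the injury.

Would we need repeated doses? If each injection does only slight damage through cleavage, watching one for longer may reveal nothing, and matching hydrophobicity has removed another source of difference. Argument alone won't tell us how much dosing is enough. Experimental results with such conjugates suggest that acute suppression largely follows hydrophobicity, while cleavage-related depletion can be inapparent after one dose and marked after about four weekly ones. That picture is provisional, but we have no assurance that fewer would do.

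So our economy will be a single necropsy. We will inject on days 1, 8, 15 and 22, then compare neutrophils, reticulocytes and marrow cellularity on day 29. Counts before the second and fourth injections will check for gradual divergence, and an early tie will be no reason to stop.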